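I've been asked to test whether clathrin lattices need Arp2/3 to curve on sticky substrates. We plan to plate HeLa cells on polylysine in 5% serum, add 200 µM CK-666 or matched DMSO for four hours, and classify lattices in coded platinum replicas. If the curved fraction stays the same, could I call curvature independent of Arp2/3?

Most people would worry about subjective shape calls, but coding keeps my expectations out of those. I'm less comfortable that my zero is assumed. A process that is only hindered can still get plenty done. Methylating one DNA strand supposedly protects it from the enzyme Eco72I, yet an overnight digest cuts roughly half, for reasons unknown.

My supposedly stopped process is actin branching, and in 2–10% serum abundant branched networks survive CK-666, though why is unsettled. They could go on bending lattices, and I'd dismiss Arp2/3 while it was doing the work.

To make a negative result interpretable, I'll hold the cells in 0.1% serum for about 18 hours and keep that level during the four hours at 200 µM. DMSO controls get identical media, since starvation alone favours flat lattices. Then I'll count lattices touching branched actin in each replica. If those remain common after treatment, I'll report the test as inconclusive.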